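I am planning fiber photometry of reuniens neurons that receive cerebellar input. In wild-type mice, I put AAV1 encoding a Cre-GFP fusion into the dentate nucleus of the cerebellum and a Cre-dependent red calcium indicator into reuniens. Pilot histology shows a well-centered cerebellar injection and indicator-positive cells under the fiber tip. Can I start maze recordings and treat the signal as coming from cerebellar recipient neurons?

Not yet, because your indicator responds to Cre from any source. Even well-centered injections can infect parabrachial neurons, probably via the superior cerebellar peduncle, and these can pass Cre to reuniens. Section forward through the whole ipsilateral parabrachial nucleus and image GFP at one exposure. Nuclei rivaling the injection core suggest infection, whereas faint ones resembling ventrolateral thalamus suggest synaptic transfer. Drop substantially infected animals. Inject less and more dorsally, although no volume is proven safe, and verify the connection retrogradely before calling your signal cerebellar.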